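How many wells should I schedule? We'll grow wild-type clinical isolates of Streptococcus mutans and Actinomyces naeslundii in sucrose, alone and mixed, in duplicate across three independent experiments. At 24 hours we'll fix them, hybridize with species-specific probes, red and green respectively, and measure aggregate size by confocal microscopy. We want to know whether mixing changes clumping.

Each organism keeps a single color throughout, which can matter because an identifier that changes growth has its effects mistaken for the organism's own. An mCherry construct, for instance, can aggregate one S. mutans isolate and leave another alone, for reasons unknown. With such reporters, you would build both colors of each isolate and compare architectures first, since biomass is an inadequate check.

But a label must be present during growth to steer it. Your cells are unmodified, and meet their probes only once they are dead and fixed in place, so color assignment cannot influence what they build.

Keep your design. Three culture types in duplicate make six wells per experiment, or eighteen altogether, plus your usual hybridization controls.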